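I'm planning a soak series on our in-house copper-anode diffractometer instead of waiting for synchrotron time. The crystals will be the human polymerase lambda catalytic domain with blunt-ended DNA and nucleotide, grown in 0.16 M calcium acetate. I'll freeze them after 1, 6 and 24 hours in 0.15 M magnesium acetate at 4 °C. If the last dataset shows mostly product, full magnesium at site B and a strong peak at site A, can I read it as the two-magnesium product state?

Those observations would establish that product formed, but would leave site A unidentified. In crystals like yours, calcium can still be the majority ion there after a day of cold soaking, even with product present and B fully magnesium. Changing the X-ray source does not change that. Support is limited to occupancy refinement in one crystal form, so do not assume a particular fraction.

Here is how I would proceed.

1. Judge A on its own evidence at every time point. Do not tie its identity or occupancy to B or to the product fraction.
2. Run three refinements per dataset, with magnesium, sodium or a calcium/magnesium mixture at A. For the mixture, refine both occupancies with their sum no greater than one. This comparison matters most and costs only a few runs.
3. Loosen the metal-oxygen restraints and compare distances, difference maps and B-factors. A magnesium with a much lower B-factor than its ligands may be standing in for something heavier.
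4. Keep Friedel mates separate so that you can settle doubts with an anomalous difference map. At the copper wavelength, calcium gives a stronger anomalous signal than sulfur or phosphorus, while sodium and magnesium give very little. If sulfur and phosphorus peaks are invisible, a blank at A tells you little, and you need better or longer-wavelength data.
5. If you find calcium but need the two-magnesium state, try repeated washes or calcium-free growth first. Repeat the analysis afterward, since even calcium-free crystals can have sodium or nothing at A. Do not credit calcium with catalysis merely because it lies beside product.

When distances approach 2.4 Å with excess density or an anomalous peak, report calcium with a refined occupancy. When they are long without excess density, let the anomalous map decide between sodium and partial calcium. Call it the two-magnesium state only if A gives about 2.1 Å and magnesium leaves no excess density.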